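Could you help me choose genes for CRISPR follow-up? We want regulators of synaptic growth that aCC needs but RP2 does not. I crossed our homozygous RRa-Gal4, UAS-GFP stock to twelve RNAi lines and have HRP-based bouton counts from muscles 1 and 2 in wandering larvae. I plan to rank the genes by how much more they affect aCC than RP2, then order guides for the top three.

Hold the order, because that ranking could reflect targeting alone. Your larvae carry one driver-GFP chromosome, which at this stage labels essentially only aCC. Even a gene both neurons need could therefore look aCC-specific. Two copies add RP2, on muscles 2, 9 and 10. Retest candidates with the driver inherited from both parents, alongside two-copy controls, and rank only after confirming knockdown in each neuron. Labs differ on this dosage effect, and absent GFP does not prove absent Gal4, so begin by checking the GFP channel in your existing preparations against homozygotes.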